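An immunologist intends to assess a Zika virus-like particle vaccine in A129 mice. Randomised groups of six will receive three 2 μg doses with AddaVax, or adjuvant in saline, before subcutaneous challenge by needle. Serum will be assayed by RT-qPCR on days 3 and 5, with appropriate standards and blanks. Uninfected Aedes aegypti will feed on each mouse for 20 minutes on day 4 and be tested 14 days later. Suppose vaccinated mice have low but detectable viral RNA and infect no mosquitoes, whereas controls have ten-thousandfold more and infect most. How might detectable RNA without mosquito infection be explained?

The vaccine has most likely reduced infectious virus in the blood below the level needed to infect a mosquito, without completely preventing infection of the mice.

RT-qPCR detects very small numbers of genomes, whether they come from infectious virions, defective particles or virus neutralised by antibody. Genome copies commonly outnumber infectious units by roughly a hundred to several thousand times. A mosquito takes only a few microlitres of blood, and establishing a midgut infection generally requires a substantial dose. At ten-thousandfold below control levels, a blood meal may contain little or no infectious virus, and vaccine-induced antibody in that meal can lower its infectivity further.

The feed on day 4 is bracketed by the two serum measurements, so a large missed peak is unlikely. Infection of most mosquitoes fed on controls shows that the insects were susceptible and that the feeding and 14-day incubation worked.

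The result therefore indicates strong, though probably not sterilising, protection that blocked transmission from mouse to mosquito under these conditions.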